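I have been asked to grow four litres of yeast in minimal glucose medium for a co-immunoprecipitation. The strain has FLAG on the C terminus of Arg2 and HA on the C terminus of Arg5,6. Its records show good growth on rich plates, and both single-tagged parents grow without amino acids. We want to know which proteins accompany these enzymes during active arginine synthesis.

What I lack is any record of this particular strain making arginine. Rich plates supplied it, and C-terminal tags on these two proteins can be harmless separately yet cause auxotrophy together.

My instinct says that HA ends up on the reductase after cleavage, leaving the kinase free to bind Arg2. But the pair can fail despite that, perhaps because each tag loosens a larger assembly. That mechanism is inferred, and my epitopes may behave differently, so I need a growth test.

I will wash the untagged strain, both parents and two independent doubles, adjust them to OD 0.5, and spot tenfold dilutions on rich, minimal, and minimal plus 1 mM arginine plates. Failure confined to the doubles and rescued by arginine would rule out this pair. Before filling big flasks, I will also calculate doublings as log2(final OD / starting OD) in a small minimal culture and redilute it, since reserves might support one or two.

If growth stalls, I will do separate pull-downs from the parents. Any mutant we add gets its own test, because genotype can change the vulnerable pair.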